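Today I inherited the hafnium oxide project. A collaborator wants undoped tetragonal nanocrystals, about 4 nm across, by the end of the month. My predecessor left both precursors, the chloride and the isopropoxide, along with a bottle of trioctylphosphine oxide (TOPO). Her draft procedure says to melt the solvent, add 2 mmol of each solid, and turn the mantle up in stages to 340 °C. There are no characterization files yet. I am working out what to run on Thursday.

Hafnia from this mixture comes out monoclinic and rod-shaped if it warms gradually, but tetragonal if the precursors land in TOPO that is already hot. The draft would therefore give me the wrong product, apparently by allowing early nucleation. I will preheat 10 g of degassed TOPO to 340 °C and pour in the dry, premixed solids in one go, stirring rapidly under an argon counterflow in a shielded hood. Diffraction will be my check. If the dots need to be a little smaller, I can add at 390 °C without losing the phase.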